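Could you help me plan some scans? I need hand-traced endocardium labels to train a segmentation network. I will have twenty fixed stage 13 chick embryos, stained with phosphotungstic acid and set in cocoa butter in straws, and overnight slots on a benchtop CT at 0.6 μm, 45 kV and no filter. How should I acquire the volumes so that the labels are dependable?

Make the layer traceable first. Bare straws can leave it blurred, faint and more collapsed, and realigning projections won't correct deformation. Surround each straw with three layers of aluminised Mylar, about 120 μm total, then set exposure to allow for its filtering. Retain drift correction. Expect some shrinkage and closed lumens regardless, so label the tissue as prepared.

Try two spares with and without Mylar at unchanged settings, swapping the order for the second. If the lining is crisper and stronger with Mylar each time, wrap all twenty.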